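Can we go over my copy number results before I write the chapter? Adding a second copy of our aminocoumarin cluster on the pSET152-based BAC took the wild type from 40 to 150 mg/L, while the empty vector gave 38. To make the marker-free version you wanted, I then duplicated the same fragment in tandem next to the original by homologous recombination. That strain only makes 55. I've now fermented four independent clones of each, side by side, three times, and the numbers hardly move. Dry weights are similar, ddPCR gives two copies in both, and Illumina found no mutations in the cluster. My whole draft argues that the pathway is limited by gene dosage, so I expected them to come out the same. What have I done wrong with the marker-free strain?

Probably nothing. My best bet is a position effect: expression varies along the Streptomyces chromosome, and your attB copy adds 110 mg/L while the tandem copy adds only 15. Dosage alone can't explain that, so soften the draft's claim. Relocation doesn't help in every strain, so test it in yours.

1. Compare cluster transcripts, including the activator, by RT-qPCR in all three strains during production.
2. Check the BAC map for vector promoters reading into the cluster, which the empty vector wouldn't control for. If junction RT-PCR shows readthrough, insert a terminator and retest.
3. Most importantly, delete the native cluster in the BAC strain and ferment several clones alongside your existing strains. A titer near 150 means the new context suffices, near 40 means the gain needs both copies, and in between suggests both contribute.

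For a marker-free producer, put the cluster at attB and excise the backbone. For the chapter, "limited by cluster expression" is defensible if transcripts track titer.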